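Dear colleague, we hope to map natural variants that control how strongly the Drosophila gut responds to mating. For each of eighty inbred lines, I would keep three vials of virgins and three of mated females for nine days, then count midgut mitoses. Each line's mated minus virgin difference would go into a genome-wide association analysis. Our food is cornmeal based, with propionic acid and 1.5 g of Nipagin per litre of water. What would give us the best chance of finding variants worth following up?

Secure the virgin baseline first, because every mapped value depends on it. One facility's preserved cornmeal, malt and syrup food repeatedly develops a mucous layer in vials of virgin Drosophila females. I suspect that the layer raises gut division. If it formed in some of your lines, they could look like weak responders, and the association software would accept those values as readily as any others.

Begin with several vials per group from a handful of lines, housed exactly as planned, and check the surfaces on all nine days. If they remain clean, use your present food.

If the layer appears, try 3 g of Nipagin per litre of water against your present dose, in both groups with matched solvent. Analyse surface scores and mitoses by vial. Change the whole panel's food only if the layer and virgin mitoses both diminish, with no shift in survival, egg laying or mitoses in clean mated vials. If the layer persists or the flies react, try fresh standard food every one or two days and recheck.

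Continue daily inspection during the panel. Before mapping, rerun on clean food any line whose virgins alone had the layer.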